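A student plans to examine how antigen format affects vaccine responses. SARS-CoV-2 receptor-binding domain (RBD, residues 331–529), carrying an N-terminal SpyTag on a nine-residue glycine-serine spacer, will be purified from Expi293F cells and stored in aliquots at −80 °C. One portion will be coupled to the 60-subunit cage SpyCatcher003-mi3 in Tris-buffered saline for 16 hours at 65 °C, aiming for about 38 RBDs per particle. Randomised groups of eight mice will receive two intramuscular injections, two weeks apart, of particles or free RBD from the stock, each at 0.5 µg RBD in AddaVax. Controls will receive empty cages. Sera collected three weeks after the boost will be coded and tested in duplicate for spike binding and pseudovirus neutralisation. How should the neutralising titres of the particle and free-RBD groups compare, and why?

Let's start with why we would expect the particles to win. An array of RBDs cross-links B-cell receptors and is captured efficiently in lymph nodes, but it only yields good neutralising antibodies if each RBD is folded.

Could the tag or crowding spoil that? They would have to hide most of the receptor-binding surface, which is unlikely with a flexible spacer and only 38 of 60 sites filled.

Temperature is the real problem. SpyCatcher coupling is normally run cold or at room temperature, and although mi3 derives from a thermophile protein and tolerates heat, our antigen has no such ancestry. RBD melts at roughly 50 to 55 °C, so 16 hours at 65 °C should leave most of it irreversibly misfolded or aggregated. We could still see covalent coupling on a gel. Meanwhile, our free RBD comes from unheated stock.

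So we should expect weak or undetectable neutralisation from the particles, probably no better than free RBD and possibly worse, even though free RBD is itself weak at 0.5 µg. Antibodies to linear epitopes may still give some spike binding. We should couple at 4 °C and confirm ACE2 binding before injecting, after which the particles should win clearly.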